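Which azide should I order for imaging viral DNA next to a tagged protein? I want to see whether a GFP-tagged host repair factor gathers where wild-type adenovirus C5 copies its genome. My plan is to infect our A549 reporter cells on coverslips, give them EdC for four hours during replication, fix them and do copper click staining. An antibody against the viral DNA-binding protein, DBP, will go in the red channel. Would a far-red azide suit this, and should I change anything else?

Order the far-red azide and keep your plan.

The thing to check before an adenovirus EdC experiment is the host line. In the E1-complementing lines HEK293 and HER911, the viral DNA replicates but EdC gives no useful signal. People using those cells need 5-vinyl-2′-deoxyuridine (VdU), detected with the acridine orange–tetrazine AO-6MT. Your reporter is in A549 cells, where EdC and copper click label viral replication compartments well. Switching would only make your experiment harder, because acridine orange overlaps spectrally with GFP and the staining takes twice as long.

Give 2.5 µM EdC for your four-hour pulse, for example from 16 to 20 hours after infection. Fix and permeabilize the cells, immunostain DBP, and run the copper click reaction. Take an infected coverslip without EdC through the same staining so that you know the background. You can then ask whether GFP is enriched in compartments that contain both DBP and new DNA, with each signal in its own channel. Go ahead with EdC and the far-red azide.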